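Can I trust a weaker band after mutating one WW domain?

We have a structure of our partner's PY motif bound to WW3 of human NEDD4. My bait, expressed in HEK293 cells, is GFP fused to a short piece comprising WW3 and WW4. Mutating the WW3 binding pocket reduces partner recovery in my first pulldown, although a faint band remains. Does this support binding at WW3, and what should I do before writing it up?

Yes, it supports binding at WW3, and the ordinary reading applies.

Such comparisons become misleading when a protein with several similar domains folds back and hides some of them. A mutation can then destroy one site while exposing others, so that the mutant recovers as much as wild-type or more. Full-length NEDD4 is autoinhibited, but your bait contains only WW3 and WW4. It lacks the catalytic HECT domain and the upstream regions that fold against it, so that closed state is unavailable. Disabling a site should simply reduce binding.

I would finish the job as follows.

1. Express GFP alone, the wild-type fragment and the pocket mutant in parallel. Check that the baits are intact and soluble and that partner inputs are comparable.

2. Use the same amounts of lysate and beads, with identical washes. Keep the partner below saturation and the blot within its linear range, so that differences remain visible.

3. Subtract the GFP-only background from each partner band, then divide by captured bait. This prevents poor expression from passing for poor binding.

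4. Run at least three independent experiments and plot every normalised value.

5. Include a partner with its PY motif deleted or the motif's tyrosine changed to alanine. If binding depends on that motif, recovery should fall to background with both baits.

6. If the faint band is reproducibly above background, test WW3 and WW4 separately, along with mutant WW3 alone. This distinguishes a contribution from WW4 from incomplete disruption of the pocket.

If the reduction holds, report that WW3 contributes to motif binding in this fragment, in agreement with your structure. Keep the claim to the construct you tested, because it does not tell you how accessible WW3 is in the whole enzyme. You do not need activating mutations to support that conclusion.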